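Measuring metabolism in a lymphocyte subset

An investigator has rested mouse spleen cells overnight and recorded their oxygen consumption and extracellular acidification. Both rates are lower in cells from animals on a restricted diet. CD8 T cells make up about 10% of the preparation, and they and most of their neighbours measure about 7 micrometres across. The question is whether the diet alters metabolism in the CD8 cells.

A minority can dominate both readouts when its cells are far larger than the rest, as appears to happen with neurons in overnight adult rat dorsal root ganglion cultures. Purification may then be unnecessary. These T cells, however, are the same size as their neighbours, so most of the signal probably comes from other cells. Isolate them in the usual way by negative selection, and confirm purity and viability. Assay equal numbers from both diet groups on one plate, subtract background, and compare rates per cell. Report the original measurements as mixed spleen cell results.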